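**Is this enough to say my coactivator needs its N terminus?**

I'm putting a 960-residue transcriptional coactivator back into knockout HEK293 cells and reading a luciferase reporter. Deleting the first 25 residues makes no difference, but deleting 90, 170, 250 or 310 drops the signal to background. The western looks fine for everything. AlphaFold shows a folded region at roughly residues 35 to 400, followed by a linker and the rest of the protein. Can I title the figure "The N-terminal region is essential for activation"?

**Best answer**

Delete through the end of that fold before choosing your title. Try starting at residues 400, 410 and 420, and test residues 1 to 400 alone as well.

It sounds odd, but cutting more can revive a dead protein. Your four inactive constructs all carry a broken fold, which could disable whatever is attached to it while looking perfectly healthy on a western. They don't count as four independent confirmations.

Subtract the empty-vector signal, scale to full length as 100%, and plot activity against endpoint. Make sure you can detect a small fraction of normal activity, because recovery may be partial. Don't discard constructs for odd localization, and repeat positives with separate plasmid isolates. I can't give you odds, as the evidence on frequency is thin.

If the signal returns, the region is dispensable for this reporter, with whatever reduction you measure. If all three fail despite good expression and retained partner binding, your claim is much stronger. For now, your title is "N-terminal truncations abolish activation."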